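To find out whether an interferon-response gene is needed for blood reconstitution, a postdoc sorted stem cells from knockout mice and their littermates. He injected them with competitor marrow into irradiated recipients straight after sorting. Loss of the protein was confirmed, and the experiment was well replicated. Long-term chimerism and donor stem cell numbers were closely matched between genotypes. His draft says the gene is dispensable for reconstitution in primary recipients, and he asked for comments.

His reading is sound. Negative results for interferon-linked genes deserve another look when the cells have been expanded in an albumin-containing medium such as SFEM. Days in that environment bring differentiation and inflammatory cytokine release, which may cover for a missing basal signal. In that case, the perturbation should be repeated in low-inflammation polyvinyl alcohol medium before the gene is dismissed.

These cells went from the sorter directly into mice. There was no culture period in which a medium could conceal a requirement, and a comparison of media would add nothing to this claim. Transplantation also tests function directly.

He should finish the ordinary analysis. That means comparing donor chimerism between genotypes in myeloid, B and T cells, and in marrow stem cells at the endpoint. Recipients sharing a donor should be grouped, so that the donor remains the biological replicate. He should report each difference with a confidence interval to show how large a defect the data exclude. The conclusion can stand as drafted, limited to primary transplantation.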